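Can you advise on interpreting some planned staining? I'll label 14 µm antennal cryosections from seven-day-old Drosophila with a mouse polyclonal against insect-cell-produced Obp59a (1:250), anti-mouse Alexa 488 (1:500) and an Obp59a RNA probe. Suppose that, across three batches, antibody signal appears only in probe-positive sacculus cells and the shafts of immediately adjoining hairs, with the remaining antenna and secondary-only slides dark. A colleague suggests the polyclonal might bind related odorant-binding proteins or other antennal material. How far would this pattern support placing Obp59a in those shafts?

Odorant-binding proteins are made by support cells at the base of a sensillum and secreted into the lymph that fills its shaft. The RNA should therefore stay in the cell bodies, while the protein appears both there and in the adjoining hairs.

A polyclonal recognises several epitopes and can cross-react, and your secondary-only slides don't test that. The rest of the antenna does, however. It is full of other odorant-binding proteins, some very abundant, and of similar cuticle, so an antibody binding either should light up hairs well beyond the sacculus. To mislead you, the other target would have to be confined to the very hairs beside the cells that an independent, sequence-based probe identifies as making Obp59a. That is an unlikely coincidence, particularly in a protein family so divergent in sequence.

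The pattern, repeated across three batches, would be strong evidence, and you can reasonably report that Obp59a is present in the shafts of those sacculus sensilla.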